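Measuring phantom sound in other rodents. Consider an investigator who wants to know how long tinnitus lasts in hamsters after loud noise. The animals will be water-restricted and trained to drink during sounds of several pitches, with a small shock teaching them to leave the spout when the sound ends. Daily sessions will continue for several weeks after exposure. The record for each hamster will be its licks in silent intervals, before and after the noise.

Train a sham group and give it exactly the shock schedule and test calendar of the exposed animals. Licking in silence suggests tinnitus only if comparable unexposed animals still hold back.

For daily sessions, the starting design keeps the shock. Use the lowest current that interrupts each animal's drinking, apply it to at most half of silent licks, and allow no more than ten shocks per session. In adult male rats exposed awake in both ears, tinnitus-like licking often outlasts seven weeks of this treatment, and shams remain suppressed. Hamsters may differ, so their current and baseline cutoff must be determined afresh.

The intuitive alternative is to withdraw shock and compare each animal with a cutoff set before exposure. Yet sham rats exceed that cutoff when shock-free sessions are a week or more apart, and so would be wrongly called positive. The evidence is sparse and does not separate lack of shock from lack of practice.

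The investigator should therefore keep the capped shock and inspect the sham hamsters first at every time point. Where they stay within the baseline cutoff, it applies. Where they exceed it, their range becomes the standard.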